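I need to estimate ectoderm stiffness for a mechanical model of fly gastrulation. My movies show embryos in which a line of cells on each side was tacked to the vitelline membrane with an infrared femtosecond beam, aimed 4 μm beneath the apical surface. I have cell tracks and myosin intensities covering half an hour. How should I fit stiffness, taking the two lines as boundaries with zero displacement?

First derive what the tracks measure. Take a strip of ectoderm of initial length L, between a treated line and the mesoderm. If its ventral edge moves by u and the line moves by a, its strain is (u − a)/L. In a simple elastic model, stiffness is therefore stress × L/(u − a).

Your boundary condition sets a = 0. That is expected throughout invagination when the beam was focused at the interface of tissue and vitelline membrane. Aiming 2–5 μm beneath the surface, as here, produces a temporary attachment. Once it detaches, a grows. Ignoring this counts sliding as stretching and makes the strip seem too soft for a given stress.

Before fitting, draw a kymograph across each line and find when it resumes ventral travel. Impose zero displacement only before that frame, separately for each side. Afterwards, free that boundary or stop the fit. No established curve converts depth into holding time, so inspect every movie.

If your estimate needs fixed boundaries for the whole process, record new embryos with the focus at the interface.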